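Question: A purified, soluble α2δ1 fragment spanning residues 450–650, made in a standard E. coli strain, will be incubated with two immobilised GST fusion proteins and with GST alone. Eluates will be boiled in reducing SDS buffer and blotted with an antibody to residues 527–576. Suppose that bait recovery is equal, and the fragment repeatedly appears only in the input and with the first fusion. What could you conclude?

Model answer: Sticking to the tag or beads is excluded by the blank GST lane. A subtler issue is that partners are being compared through one epitope, which misleads if a partner selects molecules on which that epitope is obscured. With brain α2δ1, this antibody can detect the NR2A-bound pool and miss those with NR1 and NR2B, possibly because of their sugars, so antibodies to the α2 N terminus and δ1 are needed there.

That requires forms that remain different after denaturation. Standard E. coli does not glycosylate this fragment, so both baits are offered the same unmodified chain, and boiling in SDS removes any bound partner. The input band therefore shows that the antibody would recognise the fragment in either eluate. One antibody suffices: under these conditions the fragment binds the first fusion, and does not detectably bind the second.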